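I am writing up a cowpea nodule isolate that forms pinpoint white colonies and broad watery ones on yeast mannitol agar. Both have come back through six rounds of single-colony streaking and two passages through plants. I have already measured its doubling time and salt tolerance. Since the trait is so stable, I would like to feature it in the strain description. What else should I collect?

First establish whether you have one organism. Two tightly associated bacteria can seed the same colony and occupy the same nodule, so all your passages could have carried a mixture along.

The essential job is to pull the cells apart. Put one colony into buffer with sodium deoxycholate and vortex at top speed for five minutes. Support for this treatment is slim and there is no standard concentration, so try several dilute levels plus buffer alone. Use one that spares both types, or you may mistake killing for separation.

Spread dilutions, wait at least a week, and subculture several colonies of each kind to see whether they breed true. Compare BOX-PCR patterns from three independent cultures of the parent and of each line. Identify the lines by 16S and housekeeping genes, then test each alone on cowpea with uninoculated controls, keeping any that fail to nodulate.

If the lines are stable and genetically different, describe two strains and remeasure doubling time and salt tolerance. If they match and still produce both forms, dimorphism becomes reasonable. Meanwhile, list purity as unresolved.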